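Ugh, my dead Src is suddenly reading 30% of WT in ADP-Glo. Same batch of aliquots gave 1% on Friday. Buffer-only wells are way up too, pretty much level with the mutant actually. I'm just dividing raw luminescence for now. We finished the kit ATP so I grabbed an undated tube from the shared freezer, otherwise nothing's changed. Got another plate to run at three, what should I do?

It's almost certainly the undated ATP, and your mutant is fine. Old or ordinary-grade ATP contains ADP, which ADP-Glo reads as kinase activity in every well. Your mutant is level with buffer alone, so it's still dead, and the 30% comes from dividing raw values.

Before three, borrow some Ultra Pure ATP from another kit, or find the freshest high-purity stock around, and remake every mix containing the old tube. If you have about 90 minutes, run old ATP, new ATP and no ATP without enzyme, allowing the usual 40 minutes for depletion and 30 for detection. Only the old ATP should be high. If both ATPs are high, suspect incomplete depletion and use fresh ADP-Glo Reagent. If the no-ATP wells are high too, replace the buffer and detection reagent.

On the plate, include at least three no-enzyme wells with the same ATP and substrate, and subtract their mean from both mutant and WT before dividing. Doing that to today's data should bring the mutant back near zero.

If you can't get clean ATP, you can still see large differences after subtraction, but with WT only about threefold over background, I'd postpone IC50s or anything subtle. When the replacement arrives, freeze it in dated, single-use aliquots.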